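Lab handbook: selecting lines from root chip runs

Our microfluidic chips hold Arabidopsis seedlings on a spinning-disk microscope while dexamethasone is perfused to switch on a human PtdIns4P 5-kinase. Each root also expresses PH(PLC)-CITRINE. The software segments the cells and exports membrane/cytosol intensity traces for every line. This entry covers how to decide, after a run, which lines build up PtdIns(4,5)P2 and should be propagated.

1. Keep lines with flat traces. PH(PLC) can remain cytosolic despite massive product accumulation, and better optics cannot detect recruitment that never happens.
2. Assay every line and the parent, induced and mock, by ³²P labeling and thin-layer chromatography, because this bypasses sensor binding.
3. Propagate lines with parent-like baselines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. These changes demonstrate conversion.
4. Use the chip to watch a differently colored PH(FAPP1) leave the membrane. This supports PtdIns4P consumption, although it is uncalibrated for ranking.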